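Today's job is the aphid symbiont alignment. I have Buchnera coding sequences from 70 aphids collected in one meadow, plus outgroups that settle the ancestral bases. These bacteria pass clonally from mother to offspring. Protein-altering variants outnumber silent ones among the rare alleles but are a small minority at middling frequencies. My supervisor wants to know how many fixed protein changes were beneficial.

Clonality matters most here: sweeps can fix mildly harmful passengers, whose signal lies above 75% frequency. My habitual 15–75% filter would tend to credit them as beneficial.

I'll calculate R = non-synonymous/(synonymous + 1) from polymorphisms, then subtract R × synonymous fixations from non-synonymous fixations. If R below 15% clearly exceeds R at 15–75%, and the habitual estimate is positive, I'll favour all unfixed variants from 15% upward, reporting both answers.

First, though, I'll look for protein variants piling up near fixation. That could mean competing beneficial clones, favouring 15–75%, or background selection, where both windows can underestimate.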